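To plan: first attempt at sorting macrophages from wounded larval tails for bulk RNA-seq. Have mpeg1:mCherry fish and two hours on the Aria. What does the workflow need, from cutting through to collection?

I'd make this first session a pilot, aiming for 500 to 1,000 macrophages per sample and a low-input library. Each tail contains only a few dozen, and you will lose many during dissociation.

1. Cross to mpx:GFP if you can, since mpeg1:mCherry (gl23) can also label some wound neutrophils, whose RNA would end up in your macrophage profile. Prepare about 150 to 200 larvae carrying both per pool, with just two pools initially. Bring nonfluorescent siblings and dissociated whole larvae of each single colour for setting gates.
2. Amputate at 3 dpf under tricaine, just beyond the notochord, and recover at 28.5°C for 6 hours. Work in timed batches, ideally with a helper.
3. Cut off the last 300 µm or so into ice-cold PBS. Stay behind the caudal haematopoietic tissue, whose resident macrophages would dilute the wound signal.
4. Digest in 0.25% trypsin with EDTA plus about 2 to 4 mg/mL collagenase at 28 to 30°C. Pipette every 5 minutes and stop once dispersed, usually within 15 to 25 minutes. Keep this time constant, since digestion induces stress and inflammatory genes.
5. Quench with cold 10% serum, spin at 400 g for 5 minutes, and resuspend in 300 µL PBS with 2% serum. Filter at 40 µm, add DAPI and keep on ice in low-binding tubes.
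6. Use the 100 µm nozzle at about 20 psi, and confirm beforehand that the Aria has a 561 nm laser. Gate live, single, mCherry-positive, GFP-negative cells to exclude both neutrophils and autofluorescence. Allow 30 minutes for setup.
7. Sort into 350 µL RLT Plus with reducing agent, keeping the sorted volume small, then vortex and freeze on dry ice. Sort a few spare cells onto a slide to check their identity.
8. Extract with a micro-scale kit and use a SMART-Seq style library preparation, even if the RNA is too dilute to quantify. If you pilot with mCherry alone, check mpx and lyz reads for signs of neutrophil contamination.

If you recover only 100 or 200 cells, sort directly into the library kit's lysis buffer next time. For the full experiment, collect four independent pools per condition and balance conditions across sort days.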